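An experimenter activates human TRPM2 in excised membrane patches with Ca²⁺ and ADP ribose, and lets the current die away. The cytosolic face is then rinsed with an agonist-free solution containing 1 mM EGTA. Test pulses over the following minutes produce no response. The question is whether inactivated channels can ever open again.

That rinse leaves about 1 nM free Ca²⁺. Because Ca²⁺ promotes inactivation, detailed balance requires inactivated channels to bind it especially tightly. With apparent dissociation constant K, their unbound fraction is 1/(1 + [Ca²⁺]/K). If only those recover, at rate k₀, then recovery rate ≈ k₀/(1 + [Ca²⁺]/K). For K far below nanomolar, recovery stalls. Rinse instead with 10 mM CDTA, without Mg²⁺ or ADP ribose, to reach low picomolar Ca²⁺. Expect partial recovery. The human evidence is qualitative, so compare equally long EGTA and CDTA rinses on one patch.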